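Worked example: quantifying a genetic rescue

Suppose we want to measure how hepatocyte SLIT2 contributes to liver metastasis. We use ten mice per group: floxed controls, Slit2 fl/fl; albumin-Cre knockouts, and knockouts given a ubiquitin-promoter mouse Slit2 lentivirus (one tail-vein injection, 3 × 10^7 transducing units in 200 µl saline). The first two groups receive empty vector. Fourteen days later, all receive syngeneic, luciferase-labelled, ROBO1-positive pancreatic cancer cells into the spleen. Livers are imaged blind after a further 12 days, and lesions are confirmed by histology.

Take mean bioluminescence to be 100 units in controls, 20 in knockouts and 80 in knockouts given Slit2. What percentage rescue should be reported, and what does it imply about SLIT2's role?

Report a 75% rescue, which supports a role for hepatocyte SLIT2 in promoting liver metastasis. Knockout lowers the signal by 80 units and the vector restores 60, so the rescue is (80 − 20)/(100 − 20). Rescued mice reach 80% of the control burden.

Could expression from one dose have faded by day 26? Lentivirus integrates, and ubiquitin-promoter expression normally lasts well beyond that. Fading would also push these mice towards the knockout value, so it could not create the fourfold rise over knockouts given empty vector. Since removing SLIT2 reduces the burden and replacing it restores most of the loss, the knockout phenotype is largely attributable to missing SLIT2.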